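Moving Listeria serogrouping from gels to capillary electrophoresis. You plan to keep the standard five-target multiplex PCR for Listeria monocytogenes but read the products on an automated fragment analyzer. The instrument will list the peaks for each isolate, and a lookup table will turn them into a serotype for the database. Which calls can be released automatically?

**Watch for:** Clean 1/2b calls, which can be wrong at a rate not yet established.

**Cause:** Serotype 4b strains of sequence type (ST) 782 and some 1/2a strains carry the 1/2b marker combination despite their antigens. Sharper peaks, fresh reactions and in silico checks all read the same genes.

**Action:** Release 1/2b automatically only for isolates independently placed in an established 1/2b clone, such as ST5. Hold other 1/2b calls as unconfirmed, and send them for O and H serology or core-genome multilocus sequence typing against references of known serotype.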